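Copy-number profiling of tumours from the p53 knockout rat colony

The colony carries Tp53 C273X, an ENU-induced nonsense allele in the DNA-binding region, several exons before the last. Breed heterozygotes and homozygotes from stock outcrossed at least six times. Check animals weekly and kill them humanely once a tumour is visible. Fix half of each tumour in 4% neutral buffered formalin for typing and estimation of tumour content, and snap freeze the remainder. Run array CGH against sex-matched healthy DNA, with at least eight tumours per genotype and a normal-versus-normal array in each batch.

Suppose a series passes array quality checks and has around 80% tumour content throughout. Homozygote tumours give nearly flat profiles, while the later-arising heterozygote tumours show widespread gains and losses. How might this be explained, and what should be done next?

Because C273X is a stop codon and leaves the gene in place, a truncated protein could in principle preserve some genome protection in homozygotes or interfere with normal p53 in heterozygotes. Neither is likely. A stop several exons before the last should trigger nonsense-mediated decay, and any protein made would lack an intact DNA-binding domain and the tetramerisation domain. Treat the allele as a null.

The flat profiles are also credible. At 80% tumour content, a clonal single-copy loss in a diploid tumour gives a log2 ratio of about −0.7 and a gain about +0.5, both readily detected.

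The likeliest explanation is that the genotypes reach cancer by different routes. Homozygotes lack p53 in every cell from the outset, so tumours can arise early without extensive copy-number change. Heterozygotes usually must first lose the working allele, which takes time and may select for cells that have undergone broader chromosomal damage. Loss of p53 thus permits aneuploidy without necessarily producing it, although these profiles do not establish the order of events.

Next, sequence across codon 273 in the heterozygote tumours and compare allele ratios with normal tissue to test for loss of the wild-type allele. Use the fixed halves to compare genotypes within each tumour type, and measure DNA content by flow cytometry, since array CGH misses balanced genome doubling. Then map recurrent gains and losses to identify candidate drivers.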